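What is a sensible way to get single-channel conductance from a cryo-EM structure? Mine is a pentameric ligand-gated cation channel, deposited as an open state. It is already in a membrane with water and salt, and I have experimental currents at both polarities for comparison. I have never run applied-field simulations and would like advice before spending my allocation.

**Best answer:** Budget first for about four 1 µs runs with agonist retained, no field and no backbone restraints. Your pore may be open while the extracellular side entrances are pinched, so clamping the deposited coordinates can cut inward current severalfold and mimic rectification.

When the entrance radii and domain RMSDs settle, take at least two representative frames whose pores remain hydrated. Clamp each backbone to its own frame at 5 kcal/mol/Å², then apply voltage. Validation is limited and the correction may be partial, so compare both polarities with experiment and with a deposited-structure control.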